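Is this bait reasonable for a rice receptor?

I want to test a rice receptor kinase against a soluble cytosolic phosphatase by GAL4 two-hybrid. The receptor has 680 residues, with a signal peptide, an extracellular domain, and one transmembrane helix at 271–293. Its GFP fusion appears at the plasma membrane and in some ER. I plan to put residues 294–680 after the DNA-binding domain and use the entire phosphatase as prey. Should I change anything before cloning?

Best answer: Your design is the standard one, and you can go ahead.

Dropping a membrane helix is a particular concern with tail-anchored proteins, whose only helix lies within roughly the last 40 residues. Their anchor region can provide the binding site or line up two membrane partners, so you would test them full-length, with deletions alongside.

Your helix is followed by nearly 400 cytosolic residues, so this receptor is not tail-anchored, whatever its ER signal. Your bait retains the whole region that a soluble cytosolic phosphatase would encounter. Including the rest would add an extracellular domain that this assay handles poorly.

Clone 294–680 as planned, check expression, and test the bait against empty prey for autoactivation. Test the phosphatase against empty bait too. Then score the pair on histidine and adenine selection, and swap the orientation if you can. Confirm a positive by co-immunoprecipitation in rice protoplasts. A negative carries the usual caveats, such as a phosphorylation that the interaction needs being absent in yeast.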